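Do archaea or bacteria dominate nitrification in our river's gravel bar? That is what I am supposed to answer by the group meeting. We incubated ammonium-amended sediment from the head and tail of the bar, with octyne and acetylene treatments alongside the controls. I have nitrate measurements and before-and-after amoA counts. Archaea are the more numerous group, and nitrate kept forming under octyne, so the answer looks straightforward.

On reflection, neither observation settles it. Archaea can be plentiful while oxidizing little ammonia, and if they grew equally well under acetylene, their growth probably had another basis.

What does the nitrate tell me? Ignoring growth and assuming octyne spares archaea, the treated-to-control ratio R gives an archaeal share of (R − f)/(1 − f), where f is the proportion of bacterial activity left. Without f, I have only a ceiling. In sediment, f can apparently be large despite repeated dosing, although the cause is untested.

So the column I need is bacterial amoA in the octyne bottles. An increase there, with nitrate accumulating, means inhibition was incomplete, assuming those cells grow only on ammonia. In that case I'll estimate f with a growth model of both groups, fitted to genes and nitrate from every treatment at once. Head and tail each need their own estimate, since unequal inhibition could invent a difference between them.

If the fit misses the data or merely returns my priors, I'll present octyne-resistant nitrification and explain that bacteria may contribute.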